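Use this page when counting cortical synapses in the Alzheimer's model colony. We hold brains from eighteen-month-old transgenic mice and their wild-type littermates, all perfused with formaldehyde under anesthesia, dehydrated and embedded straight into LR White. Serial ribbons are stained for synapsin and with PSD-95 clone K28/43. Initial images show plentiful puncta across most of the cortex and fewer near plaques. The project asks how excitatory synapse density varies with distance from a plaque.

1. Read the preparation record first, because it determines the antibody. In resin sections, K28/43 gives hardly any true signal on human autopsy cortex and heavy background on osmium-treated tissue. Those materials, or an untried preparation, warrant testing sibling clones on the actual blocks.

2. Proceed with K28/43 here. These mice were perfused with formaldehyde and their tissue went into LR White without osmium, which is a preparation the clone labels reliably. A new clone screen is unnecessary.

3. Apply the established dilution to both genotypes in the same session, so that staining differences do not bias the comparison.

4. Count puncta that lie against synapsin and continue into a neighboring section, since isolated specks are often background. Mask nuclei and lipofuscin, as old brains contain many autofluorescent granules.

5. Divide the counts by tissue volume at each distance from a plaque, and compare them with littermate values. As with any density decrease, confirm it with a second clone, such as K28/77, before reporting it as synapse loss.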